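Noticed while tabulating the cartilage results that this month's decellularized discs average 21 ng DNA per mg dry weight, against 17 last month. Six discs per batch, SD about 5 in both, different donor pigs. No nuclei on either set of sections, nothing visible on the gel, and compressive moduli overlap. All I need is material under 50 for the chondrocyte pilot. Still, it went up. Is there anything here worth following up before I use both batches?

No, there's nothing to follow up, and I'd use both batches. With six discs each and an SD of 5, a difference of 4 ng/mg is within sampling noise, and a shift that size would be unremarkable between donor pigs or assay runs anyway. Both means are less than half your limit, and the sections, gel and moduli all agree.

For the pilot, spread discs from both batches evenly across your conditions and record which is which, so that any donor effect on the chondrocytes can't masquerade as a treatment effect. If you'll measure cell number by DNA, include about three unseeded discs per batch, kept in the same medium, to give you the background to subtract.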